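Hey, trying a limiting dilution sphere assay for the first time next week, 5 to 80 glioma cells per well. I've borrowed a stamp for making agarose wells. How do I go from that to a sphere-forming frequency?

You get the frequency from the fraction of wells with no sphere at each cell dose, so each well must be an independent culture. If your stamp makes microwells under shared medium, I'd skip it and use flat-bottom ultra-low attachment 96-well plates. Microwells push cells together, so aggregates can pass for spheres.

1. Dissociate to single cells, pass through a 40 µm strainer and count viable cells. Check for clumps, which distort the estimate.
2. Make twofold dilutions giving 80, 40, 20, 10 and 5 cells per 100 µL. The usual medium is serum-free DMEM/F12 or Neurobasal with B27 and 20 ng/mL each of EGF and FGF2.
3. Plate at least 12 wells per dose, ideally 24, remixing often. Five doses of 12 fit the inner 60 wells, with PBS around the edge. Check a few low-dose wells that day to confirm the counts.
4. Grow for 10 to 14 days, adding about 25 µL of fresh medium twice weekly without aspirating. Move the plates as little as possible to limit aggregation.
5. Score each well as positive or negative using a cutoff chosen beforehand, such as one sphere over 50 µm. Several spheres still count as one positive well. Day 1 photos help distinguish growth from early clumping.
6. Enter dose, wells tested and wells positive into the free ELDA web tool, or the elda function in R's statmod package. It gives the frequency, 95% confidence interval and group comparisons.

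As a check, the dose leaving 37% of wells negative contains one sphere-forming cell on average. If that happens at 20 cells, your frequency is about 1 in 20.

Treat next week as a range finder. If nearly everything is positive, go down to one cell per well, and if nearly everything is negative, extend to 500 or 1,000. Then run three independent experiments.

The stamp is useful if you want evidence of clonality. Seed sparsely, identify microwells holding exactly one cell on day 0, and report the percentage of those that form spheres. Whenever you count in stamped wells, focus from rim to bottom. Pulling the stamp can leave rough walls that trap cells, so the number at the bottom may be lower than the number in the well.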